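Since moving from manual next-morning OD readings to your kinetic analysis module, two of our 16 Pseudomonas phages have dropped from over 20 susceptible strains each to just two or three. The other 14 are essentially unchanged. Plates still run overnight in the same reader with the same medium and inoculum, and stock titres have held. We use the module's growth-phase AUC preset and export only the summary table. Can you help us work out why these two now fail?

Most likely these two phages lyse late, as some Pseudomonas jumbo phages do. A growth-phase AUC window would miss an OD drop after the controls plateau, which your next-morning reading would have caught.

Export the full curves from an existing run and check where the scoring window ends. Then apply your old endpoint rule to the final readings. If the susceptible strains return, reanalyse all 16 phages over the full run, ideally a fixed 0 to 24 hours, adding final OD relative to control or the fall from peak OD, because even full-run AUC can understate late lysis. An infected-to-control AUC ratio below 0.8 is a working cutoff, but check any cutoff against the variation among your controls. Report speed separately, as the time the cumulative ratio first falls below 0.8.

If the curves never separate, compare the last kinetic reading with a manual one after mixing, since settled debris can mask clearing. Spotting dilutions on a few of the lost strains will confirm whether they still support plaques.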